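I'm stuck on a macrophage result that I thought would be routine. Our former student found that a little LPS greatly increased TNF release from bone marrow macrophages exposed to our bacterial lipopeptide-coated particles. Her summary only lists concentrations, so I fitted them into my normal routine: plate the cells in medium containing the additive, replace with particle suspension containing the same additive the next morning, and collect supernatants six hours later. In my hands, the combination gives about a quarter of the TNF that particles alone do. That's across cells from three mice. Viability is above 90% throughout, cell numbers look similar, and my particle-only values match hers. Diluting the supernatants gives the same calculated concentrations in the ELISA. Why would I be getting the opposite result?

You've most likely induced endotoxin tolerance. Plating in LPS gives the macrophages an overnight pretreatment, which dampens their subsequent TNF response, including to TLR2 ligands such as lipopeptides. Your former student probably added LPS and particles together, or primed only briefly. That would explain why your cells are healthy and your particle-only values match hers.

To check, plate one batch of cells and compare LPS added overnight, two hours before the particles, and together with them, keeping the last two groups in plain medium overnight. Include untreated, particle-only and matching LPS-only wells, give everything the same medium change, and collect six hours after adding particles. Suppression after overnight exposure and enhancement with simultaneous addition would settle it. Save the overnight medium for the ELISA too, because you've probably been discarding the first burst of TNF.

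If simultaneous addition removes the suppression but gives no boost, titrate LPS from about 0.1 to 10 ng/mL against a lower particle dose, so that there's room to see an increase. Then check which LPS she used, since potency varies with source and purity, and whether the serum has changed, since it supplies the binding protein that helps cells detect low doses. Her raw plate maps or a quick message may give you both the reagent and the timing.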